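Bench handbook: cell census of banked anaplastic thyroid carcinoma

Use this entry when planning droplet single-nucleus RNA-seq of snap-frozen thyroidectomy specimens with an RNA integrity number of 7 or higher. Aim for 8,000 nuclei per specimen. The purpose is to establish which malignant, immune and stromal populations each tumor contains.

1. Correct ambient RNA and remove doublets, because both blur identity.
2. Keep the usual count and gene limits, but accept 50% mitochondrial UMIs. High-mitochondrial nuclei, probable tumor nuclei among them, can form most of a specimen, and a 5% limit would delete them. The 50% figure keeps them, although stricter alternatives have not been evaluated alongside it.
3. Regress out mitochondrial content with SCTransform, cluster, and subcluster the high-mitochondrial group, because it mixes lineages.
4. Check genes, intronic reads and lineage markers to recognize real nuclei. Remove only profiles deficient in all three.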